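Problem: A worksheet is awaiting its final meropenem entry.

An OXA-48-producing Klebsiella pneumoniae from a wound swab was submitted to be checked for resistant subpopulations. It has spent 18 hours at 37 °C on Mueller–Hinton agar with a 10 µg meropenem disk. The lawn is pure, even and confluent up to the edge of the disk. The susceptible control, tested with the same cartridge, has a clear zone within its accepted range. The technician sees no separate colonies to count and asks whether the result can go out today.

Assessment: An overnight result needs to be held when an OXA-48-like producer shows a clear inhibition zone. In that situation most cells are suppressed, and a surviving minority may not become visible until about 40 hours. The clear zone is then undetermined, and the plate is reincubated with its control.

This lawn reaches the disk, so there is no zone in which late colonies could emerge. The population is already growing where the drug is most concentrated, and another day would not change that reading. The control's normal zone shows that the cartridge is active, while the purity of the lawn argues against a resistant contaminant.

Action: Report the isolate today as meropenem-resistant. Enter "no zone", or the 6 mm disk diameter if that is the local convention, and state the 18-hour incubation. Mark the inner colony count as not applicable, since a zero could be mistaken for a negative screen. Give the OXA-48 finding on its own line, and follow the usual notification procedure. These plates need no further incubation.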